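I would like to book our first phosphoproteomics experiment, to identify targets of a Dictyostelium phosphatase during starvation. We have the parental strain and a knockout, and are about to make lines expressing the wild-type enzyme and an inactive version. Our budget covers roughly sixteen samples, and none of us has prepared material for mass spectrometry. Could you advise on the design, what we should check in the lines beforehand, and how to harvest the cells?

I would run all four lines in four independent biological replicates at one starvation time, chosen just before the knockout phenotype appears. Make both expression lines in the knockout, and give the other two empty vector. Candidate targets are sites that rise in the knockout and inactive line and recover with wild type. Ask the facility about 16-plex TMT or label-free DIA, plus total proteome measurements, since developmental delay changes protein abundance.

Beforehand, confirm the knockout, check for similar, ideally near-endogenous expression, and show that wild type rescues. Test the inactive version on a phosphoprotein with a long incubation, because residual activity can matter when overexpressed. It may also trap and protect substrates, so treat the knockout as your main comparison.

Grow cells to 2 to 4 million per ml, wash twice in development buffer, and starve them identically, handling one replicate of every line each day. About 50 million cells should comfortably provide 1 mg of protein. Pellet for 30 to 60 seconds and lyse immediately in 4% SDS, 100 mM Tris pH 8.5 at 95 °C for five minutes, then sonicate and freeze. Skip washes at harvest, as phosphorylation changes within seconds.

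Agree the buffers with the facility first, since residual phosphate and SDS interfere with enrichment and digestion, and send one practice sample before committing the rest.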